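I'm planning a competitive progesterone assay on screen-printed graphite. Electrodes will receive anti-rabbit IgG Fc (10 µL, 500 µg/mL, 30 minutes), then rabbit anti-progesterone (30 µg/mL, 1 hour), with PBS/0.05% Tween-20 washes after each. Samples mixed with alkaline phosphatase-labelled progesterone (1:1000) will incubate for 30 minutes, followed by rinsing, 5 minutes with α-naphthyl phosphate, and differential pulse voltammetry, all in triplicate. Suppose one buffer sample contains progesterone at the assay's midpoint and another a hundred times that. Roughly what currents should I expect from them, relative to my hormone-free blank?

Free progesterone competes with the conjugate for antibody, so more hormone means less bound enzyme and a smaller naphthol oxidation peak. For a simple competition curve, the specific signal is one half at the midpoint and about 1% at a hundred times that concentration.

Conjugate adsorbing directly to graphite would add current that hormone cannot displace, and there is no dedicated blocking step. However, the first coating supplies 5 µg of IgG, roughly a hundred times what a monolayer on a small, smooth electrode requires. Even allowing for roughness, coverage should be extensive, and Tween-20 helps block remaining hydrophobic sites. Adsorption would have to rival specific binding to obscure the competition, whereas a modest background is likelier.

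Phosphate from PBS inhibits alkaline phosphatase, but reversibly, so rinsing and an alkaline substrate buffer leave little effect. Protein and detergent films may dampen naphthol oxidation, but similarly on every electrode, preserving relative currents.

The midpoint sample should therefore give roughly 50 to 60% of the blank current, and the hundredfold sample roughly 5 to 20%, mostly background. An electrode lacking anti-progesterone estimates that floor. After subtracting it, the expected values are about 50% and 1% to a few percent.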